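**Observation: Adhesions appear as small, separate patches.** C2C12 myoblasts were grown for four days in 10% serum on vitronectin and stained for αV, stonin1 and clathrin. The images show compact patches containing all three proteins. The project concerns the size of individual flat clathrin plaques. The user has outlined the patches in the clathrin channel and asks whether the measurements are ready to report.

Such patches arise when flat clathrin lattices assemble at small αVβ5 adhesions, as expected after a few days on vitronectin. This setup causes trouble when the target is large networks, which form slowly on vitronectin and mostly lack clathrin. That work calls for fibrillar collagen I and outlines drawn from integrin and stonin1.

Here the plaques themselves are the target, so vitronectin is suitable and clathrin marks the correct boundary. No correction is needed. Keep the coating and the existing outlines, and report the values as clathrin plaque areas.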